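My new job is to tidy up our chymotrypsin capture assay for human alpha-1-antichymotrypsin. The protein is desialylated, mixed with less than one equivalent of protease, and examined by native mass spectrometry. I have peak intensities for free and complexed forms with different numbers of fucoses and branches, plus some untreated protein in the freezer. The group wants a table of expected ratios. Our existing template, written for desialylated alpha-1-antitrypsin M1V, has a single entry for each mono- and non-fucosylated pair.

Most people would copy the template and merge the fucose pairs. That works for M1V because its core fucose appears to act through sialylated glycan tips, so digestion removes the effect while sparing the sugar. But what a digestion does to function depends on the protein. Desialylated antichymotrypsin still forms more complex with one fucose or extra branches, and less as antennary fucose accumulates. Merging would hide real differences.

I will therefore start with separate references and check them on our material. Untreated and desialylated aliquots will get the same substoichiometric chymotrypsin dose in at least three independent experiments. I must confirm complete digestion, because a remaining sialic acid (291 Da) looks like two fucoses (292 Da).

For resolved peaks differing only by one fucose (146 Da), I will calculate R = complex intensity/free inhibitor intensity and F = R(monofucosylated)/R(non-fucosylated). A pair can share an entry only if F and its uncertainty sit within our tolerance around one.

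I will label the table as valid for desialylated protein only. If untreated peaks cannot be resolved, their behavior remains unknown.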